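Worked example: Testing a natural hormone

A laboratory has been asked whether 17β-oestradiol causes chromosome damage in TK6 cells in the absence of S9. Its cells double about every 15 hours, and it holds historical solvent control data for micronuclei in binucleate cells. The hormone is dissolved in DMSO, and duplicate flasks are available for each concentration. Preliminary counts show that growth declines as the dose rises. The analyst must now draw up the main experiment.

The decision that matters most is how long the hormone stays on the cells. Convention suggests 1.5–2 cell cycles, or about a day. With oestradiol, that can yield a false negative even when toxicity is adequate and recovery is provided. The design must include 48 hours of exposure followed by 23 hours of recovery.

Micronuclei arise at division, and oestradiol causes cells to accumulate in G1. Plausibly, too few complete mitosis in its presence during the first day. Time spent in fresh medium would not make up that shortfall.

On the day before dosing, set up flasks at 100,000 cells/mL. Assign them to concurrent 4-, 23- and 48-hour treatments with separate controls, retaining the shortest to detect effects of brief, high doses. For the longer two, space concentrations tightly up to roughly 75 µM. One starting range serves both, since oestradiol becomes little more toxic on the second day.

As each treatment ends, wash the cells and resuspend them with 4.5 µg/mL cytochalasin B. Harvest at 27, 46 and 71 hours from dosing. Watch the last controls especially, diluting to stay under one million cells/mL and recording the volumes.

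From parallel flasks without cytochalasin B, calculate population doublings, PD = log2(final count/initial count), adjusting for dilution. Relative population doubling is 100 × treated PD/control PD and should approach 50% at each top concentration.

Preferably perform the experiment three times. A significant, concentration-related excess over historical control limits at acceptable toxicity is positive, even if it must be reported for 48 hours only. Three valid, negative treatments are required for a negative without activation. Check that outcome against p21 expression or cell cycle distribution when exposure ends. Substantial arrest makes the timing suspect, although it does not show genotoxicity.

The evidence for 48 hours is limited, and another duration might work better. Regulatory reports should give the reason for choosing it.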